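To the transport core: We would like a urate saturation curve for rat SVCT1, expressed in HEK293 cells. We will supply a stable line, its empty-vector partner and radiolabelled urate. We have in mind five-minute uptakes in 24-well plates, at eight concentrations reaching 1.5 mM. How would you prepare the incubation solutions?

Reply: Variable transfection, the usual nuisance, won't arise with a stable line. Your top concentration, though, pushes us towards a medium that looks unusable on paper. Such estimates can be far too gloomy, since they presume that transport mirrors solution chemistry and suffers with any departure from neutrality.

Urate is workable at 1.5 mM at pH 10. Discounting for its dianion and for cell stress would argue against going there, and could needlessly cost you the upper curve. Human and mouse SVCT1 show about the same five-minute uptake as at pH 7.4. As the reason is unknown, we can only suspect that rat does too.

We would first measure 10 µM urate clearance in both lines, in sodium-matched Krebs–Ringer at pH 7.4 and at pH 10 with 20 mM CAPS. If rat shares the tolerance, the background-subtracted ratio should be near one. If it doesn't, we'll report neutral clearance as far as solubility allows. Given a good ratio, linear uptake and intact cells, we'll prepare all eight solutions in the alkaline buffer and return constants labelled pH 10.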